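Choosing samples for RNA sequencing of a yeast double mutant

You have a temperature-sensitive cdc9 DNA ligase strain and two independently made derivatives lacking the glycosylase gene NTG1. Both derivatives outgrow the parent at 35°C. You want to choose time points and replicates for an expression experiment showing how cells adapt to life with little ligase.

The improved growth appeared in a mutagenic, slow-growing background, which can both generate and select suppressors. Both derivatives could have regained ligase, in which case their transcriptomes would say nothing about adapting to its scarcity.

Before preparing libraries, grow those exact isolates, the parent, and wild type at permissive temperature. Move them to 35°C for about three hours, confirming that the parent loses its ligase, and immunoblot for Cdc9 with a loading control.

If a derivative has more ligase than the heated parent, record that association and leave it out of the adaptation experiment. Backcrossing, adding back NTG1, and sequencing cdc9 will help distinguish a suppressor from an effect of the deletion. Retest with fresh spores or a degron, blotting any rare survivors.

If ligase stays low, bypass or recovered activity is still possible. Commit to RNA sequencing once another deletion specific to the pathway also helps, and the rescue tracks with the NTG1 deletion and is reversed by complementation.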